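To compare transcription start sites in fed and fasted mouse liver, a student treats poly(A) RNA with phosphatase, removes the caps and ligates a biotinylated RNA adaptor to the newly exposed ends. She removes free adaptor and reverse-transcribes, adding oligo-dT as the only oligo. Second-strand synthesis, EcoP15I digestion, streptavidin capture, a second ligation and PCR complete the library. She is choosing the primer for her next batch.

**What would most people choose first?** They would choose plain oligo-dT, leaving biotin on the 5′ adaptor alone.

**When does that choice fall short?** In template-switching tag libraries, an unmodified primer can yield byproducts carrying its sequence. Limited evidence supports adding 5′ biotin-TEG to both primer and switching oligo, provided a unique PCR handle still selects 5′ ends.

**Should she change her primer?** No. Her adaptor is ligated beforehand, and reverse transcription includes no switching oligo. She should keep plain oligo-dT and capture the adaptor-bearing fragments as usual.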